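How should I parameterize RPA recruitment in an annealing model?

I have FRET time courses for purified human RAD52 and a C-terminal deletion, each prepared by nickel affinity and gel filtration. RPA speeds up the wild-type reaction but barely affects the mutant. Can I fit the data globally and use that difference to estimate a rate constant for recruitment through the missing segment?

Your purification ends at gel filtration, which can leave open and closed RAD52 rings together. They match by SDS-PAGE, intact mass and CD, yet closed rings can lack RPA stimulation and bind ssDNA roughly tenfold less tightly. C-terminal deletions can enrich them, so your constant might merely reflect ring composition.

Not every lab finds both forms, so check yours. Resolve each preparation on Resource S and identify the peaks by electron microscopy. Repeat the kinetics on matching forms, preferably open, at equal ring concentrations, with and without RPA. Model those curves.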